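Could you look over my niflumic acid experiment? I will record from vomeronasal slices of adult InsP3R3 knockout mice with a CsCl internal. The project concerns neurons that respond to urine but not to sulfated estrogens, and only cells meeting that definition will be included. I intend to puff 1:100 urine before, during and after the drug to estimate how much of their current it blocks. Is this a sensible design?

Puffing dilute urine is the standard approach, and its weakness is a current of only about 3 pA at −70 mV. When any neuron will do, that is a reason to try 10 nM E1050, which draws several hundred picoamperes from responsive apical cells. However, E1050 is a sulfated estrogen, so your cells have no larger current to offer with it. Record at −100 mV for roughly fivefold larger urine responses, average several pulses per condition, and take 1 − I(drug)/I(control) in each cell. Keep urine as your stimulus.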